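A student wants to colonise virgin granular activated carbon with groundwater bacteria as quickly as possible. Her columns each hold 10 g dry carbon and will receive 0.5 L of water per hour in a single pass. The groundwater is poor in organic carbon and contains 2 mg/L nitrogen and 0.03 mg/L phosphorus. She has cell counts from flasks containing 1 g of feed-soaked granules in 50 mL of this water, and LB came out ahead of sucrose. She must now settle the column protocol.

**Question 1. Which feed should go on the carbon?**

She should use sucrose. The deciding quantity is the total mineral supply per gram, calculated as concentration × flow × time ÷ dry mass. A molar C:N:P ratio of 100:10:1 puts demand at about 1.2 mg nitrogen and 0.26 mg phosphorus per 10 mg substrate carbon. This assumes complete consumption and is probably generous.

Her flasks offered only 0.1 mg nitrogen and 0.0015 mg phosphorus per gram, so they rewarded LB for containing both. In eight days, a column passes 9.6 L per gram, delivering about 19 mg nitrogen and 0.29 mg phosphorus. With minerals covered, firmly adsorbed sucrose can support several times more attached cells than LB. Had supply fallen far short, she would need faster flow or a comparison in small flowing columns.

**Question 2. How should she prepare and run the columns?**

She should shake each 10 g portion in 500 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Uptake equals the fall in dissolved organic carbon concentration × volume ÷ dry mass, and should approach 10 mg carbon per gram. Acetate is a poor substitute because it adsorbs weakly, and glucose washes off too readily. After a brief rinse, she packs the granules and starts the groundwater, which provides both bacteria and minerals. An unloaded column runs alongside.

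**Question 3. When should she harvest, and how can she verify the gain?**

She should harvest near day eight, treating that date as approximate. She then sonicates the granules and counts cells per dry gram by flow cytometry. Extraction must be identical for the control, since one sonication may miss over half the cells.

The young biofilm will have low diversity and generally fewer cells than a mature filter, and its advantage fades within about two months. This guidance rests on one groundwater, so an extra LB column is a useful check. The ranking may fail with recirculation or with almost no nitrogen or phosphorus.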